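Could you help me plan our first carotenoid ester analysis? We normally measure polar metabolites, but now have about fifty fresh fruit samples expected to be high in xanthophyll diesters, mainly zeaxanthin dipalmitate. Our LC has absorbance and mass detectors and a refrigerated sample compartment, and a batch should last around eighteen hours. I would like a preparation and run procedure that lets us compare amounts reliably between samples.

Your most important change is to set the sample compartment to 20 °C. Refrigeration can cost you half the diester signal in several hours, apparently through crystallization, even in a solvent containing methyl tert-butyl ether (MTBE).

1. Extract about 80 mg of tissue per mL of 2:1 ethanol:hexane, with 0.1–0.2% butylated hydroxytoluene to control oxidation. Partition with water and hexane, then extract again with hexane.
2. Evaporate under nitrogen and keep the residues at −20 °C.
3. Immediately before the run, add 0.3 mL of MTBE per 50 mg of tissue, dissolve, add 0.6 mL of ethanol, and filter. Include a tenfold dilution if one ester dominates.
4. Rehearse the eighteen hours with hourly injections of your richest sample, since stability depends on the extract and is untested much beyond a day. For each compound, fit area against hours and express drift as 100 × slope / intercept.
5. Should only the esters decline, in both detectors, dilute or add as much MTBE as peak shape permits.
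6. Once the trend is gone, set precision limits from your own replicates. Expect more scatter from the mass detector than from absorbance.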